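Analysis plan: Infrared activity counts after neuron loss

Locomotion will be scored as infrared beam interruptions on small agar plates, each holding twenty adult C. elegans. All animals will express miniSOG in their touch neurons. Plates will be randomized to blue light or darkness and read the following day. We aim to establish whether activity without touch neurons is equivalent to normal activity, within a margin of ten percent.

The equivalence test will be interpreted only after a baseline comparison. Touch-neuron miniSOG carriers can crawl poorly in darkness, so two impaired groups could pass as equivalent, whether movement is filmed or counted by beams. Because the evidence comes from one strain and laboratories differ in their results, we will measure the baseline of our own line.

Each run will include dark carriers, transgene-free siblings, wild type and mec-4 mutants. Wild type is needed because siblings would share any background defect. We will record undisturbed young adult hermaphrodites on food, since the slowing of touch-insensitive mutants is much smaller off food and mutant males stay active. The plate will be the unit of analysis. The mutants should give low counts, and we will correct the assay if they do not.

If dark carriers match both references, we will test equivalence, including illuminated noncarriers to measure the effect of light alone. If they are less active than either, we will draw no conclusion from equivalence and will repeat the experiment with another line.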